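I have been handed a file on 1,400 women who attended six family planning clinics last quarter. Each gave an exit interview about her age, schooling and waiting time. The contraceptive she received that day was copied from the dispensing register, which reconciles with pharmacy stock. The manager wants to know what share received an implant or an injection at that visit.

Women answering an open question often leave modern contraceptives unmentioned. Naming each method can double reported implant and injectable use in some places, and modern gains can rival traditional ones. Findings differ between research groups, so with self-reports I would check this locally.

My contraceptive column, though, comes from the dispensing register. Nobody had to volunteer anything, and the question concerns only what was supplied that day. I will count the women given an implant or injection, divide by 1,400, and report the share as usual, overall and by clinic.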